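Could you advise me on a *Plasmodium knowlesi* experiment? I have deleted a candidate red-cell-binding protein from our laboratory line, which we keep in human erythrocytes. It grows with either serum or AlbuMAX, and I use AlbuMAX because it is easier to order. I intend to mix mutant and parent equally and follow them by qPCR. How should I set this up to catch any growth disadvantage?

Most people would add replicates and run longer, but that only sharpens the AlbuMAX answer. In *P. falciparum*, losing a ligand can be nearly free in AlbuMAX yet very costly in serum. That evidence is narrow, so check your species directly.

Give each line two cycles alone in 10% human serum and, separately, in 0.5% AlbuMAX II. Then compete them in both media side by side, with matched erythrocytes. For mutant fraction p, fit ln[p/(1−p)] against cycles, using your line's cycle length. Report minus the slope for each medium, and test whether they differ.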